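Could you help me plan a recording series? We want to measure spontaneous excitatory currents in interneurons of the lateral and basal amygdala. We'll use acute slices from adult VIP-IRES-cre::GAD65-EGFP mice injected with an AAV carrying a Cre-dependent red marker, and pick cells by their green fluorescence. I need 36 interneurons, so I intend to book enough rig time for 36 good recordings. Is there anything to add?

Book more time, because many green cells in these slices are principal neurons. About a third stain for CaMKII, and about a quarter of those patched are principal cells. Your 36 recordings would hold only around 27 interneurons, with the rest mixed into your averages. The most important change is to identify every cell independently of its color.

1. Co-stain spare sections from about three mice for CaMKII (Abcam ab52476 at 1:250) and either GABA or GAD67. Interneuron markers alone would leave the principal cells looking like unclassified interneurons.

2. Make sure that neighboring principal neurons stain well for CaMKII, then score about 100 green cells per mouse. Take p as the fraction that have CaMKII and lack the GABAergic marker.

3. If p is substantial, start by planning at least N/(1 − p) recordings for N interneurons. With p at a third, that is 36 divided by two thirds, or 54.

4. Record each cell's firing during depolarizing steps, using an internal solution that preserves normal spiking. Firing pattern separates principal neurons from CCK basket cells, neurogliaform cells and interneuron-selective interneurons. Don't screen by soma size, since CCK basket cells are large too.

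5. Include 0.2% biocytin in the pipette, and confirm the classification by morphology whenever you recover the fill. Firing and morphology agree, so you can keep a cell with a clear firing pattern even if its fill fails.

6. Report interneurons, principal neurons and unidentified cells as three groups, and calculate interneuron event frequency and amplitude from the first group only.

Reserve the rig for 54 good recordings now, adjust that once you have your own p, and stop when you have 36 identified interneurons.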